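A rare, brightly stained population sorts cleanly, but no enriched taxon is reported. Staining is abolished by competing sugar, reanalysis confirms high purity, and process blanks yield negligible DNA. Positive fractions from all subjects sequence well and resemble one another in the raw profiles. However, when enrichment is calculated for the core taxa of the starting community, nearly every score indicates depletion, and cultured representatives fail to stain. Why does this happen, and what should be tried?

Most likely, the binder was dropped from the analysis. An organism rare enough to be undetected in the starting community can dominate the sorted fraction, yet fail the core abundance or prevalence filter, or give an undefined ratio because its input count is zero. As it takes up most of the positive reads, the core taxa all look depleted, and their cultures probably fail to stain because they really are nonbinders.

Go back to the unfiltered sequence variant table and rank by abundance in the positive fractions. The quickest check is to total the share of positive reads that the core taxa account for. If it is small, identify what makes up the rest. List variants that are undetected in the input but recur in the positives across subjects, and check them against your blanks. Leave them unscored, since a pseudocount would dictate the result. Keep typical skin or environmental organisms on the list, because doubt about where a cell came from doesn't settle whether it binds.

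If nothing emerges, track read losses through the pipeline, since taxonomy or length filters can discard an unclassified organism. Mostly mitochondrial or chloroplast reads would instead suggest that you sorted glycosylated host or food material. If your blanks omitted the staining reagent, run that alone too.

Once you have a candidate, confirm it by staining an isolate with and without competing sugar, testing each species the variant matches. Sorting live positives onto suitable media may provide one, and FISH with your stain is the fallback if it won't grow. Report a confirmed binder as detected only after sorting, unless targeted qPCR also finds it in the original material.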